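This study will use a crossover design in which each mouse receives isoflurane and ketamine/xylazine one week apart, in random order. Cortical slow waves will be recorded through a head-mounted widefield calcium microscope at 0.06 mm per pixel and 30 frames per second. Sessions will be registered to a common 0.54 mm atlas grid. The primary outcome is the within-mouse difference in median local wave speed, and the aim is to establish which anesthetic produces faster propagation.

The outcome will be calculated at nine spacings, from 0.06 to 0.54 mm. Pairing and a common grid do not secure the ranking, because coarser sampling can reverse it and make waves appear more planar. That finding rests on limited 25 Hz data from one mouse line, so we will test it with our microscope.

At each spacing, signals will be detrended, filtered at 0.1–5 Hz and z-scored. Upward Hilbert-phase crossings of −π/2 will be grouped into waves using proportionally scaled clustering parameters. Arrival times T will give v = 1/√((∂T/∂x)² + (∂T/∂y)²). Speed, optical-flow alignment, wave count and interwave interval will be displayed against spacing for each anesthetic, then recomputed with local-minimum detection.

A spacing-dependent difference will trigger simulations of known-speed plane waves with our frame rate and each anesthetic's noise. If these reproduce the trend, we will suspect timing noise and first try a spacing that recovers the input speed. The finest grid will not be presumed correct.

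We will name a faster anesthetic, for the tested range, only if the paired difference keeps its sign. Otherwise, we will report scale dependence.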